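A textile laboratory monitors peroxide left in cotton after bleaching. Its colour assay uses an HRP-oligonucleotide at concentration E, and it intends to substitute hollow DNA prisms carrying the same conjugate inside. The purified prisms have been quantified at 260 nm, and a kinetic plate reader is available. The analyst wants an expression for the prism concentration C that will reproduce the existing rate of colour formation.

At fixed substrate concentrations, free conjugate gives an initial rate v₀ = kE, where k is its activity per mole.

Absorbance counts all prisms. If each holds n enzymes on average, working at f times their free activity, the prisms give v = nfkC.

Dividing the rates per mole eliminates k:

r = (v/C) / (v₀/E) = nf.

Equal rates therefore require C = E/r. The intuitive choice, C = E, works only when nf happens to equal one. Measuring r cannot separate loading from altered catalysis, but dosing requires only their product.

That product cannot safely be borrowed. For open tubes with four capture strands at pH 5, r can be near 0.2 with o-phenylenediamine and smaller with TMB. For well-loaded closed cages with ABTS at pH 7.5, f can approach ten. Results are inconsistent across laboratories, and the deciding factor is unknown.

The analyst should therefore measure blank-corrected slopes from 0.1E to 40E against free conjugate in the actual assay mixture, using mock-loaded, purified prisms without capture strands to check for carryover. Calculating r within the linear range then fixes C.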